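A hasty reader, seeing four attracting points fitted to people's memories of dot positions, might conclude that memory has four landmarks. But the analyst chose that count, and the fit may have collapsed neighbouring regions into misplaced points. In any field, a model's preset divisions can shape its apparent discoveries.

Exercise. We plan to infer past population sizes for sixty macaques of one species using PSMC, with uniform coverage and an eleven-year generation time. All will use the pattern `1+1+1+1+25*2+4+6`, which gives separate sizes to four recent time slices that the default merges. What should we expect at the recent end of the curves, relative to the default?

Solution. The intervals correspond to the chosen count, and the sizes to the fitted positions. Merging too much history probably distorts those sizes, so some false peaks may disappear. The analogy misses a fact about PSMC, however: subdivision can also introduce peaks, probably because each estimate draws on fewer events. Some macaques may therefore improve while others acquire a fictitious boom and crash. We cannot predict which, or how many.

Find out by also running every genome with the default `4+25*2+4+6` and with `2+2+25*2+4+6`. Compare each recent interval's size with its higher neighbour's, and select for each macaque the pattern that minimizes isolated spikes. Don't count rises spanning several intervals against a pattern. If all three runs are clean, keep the default, and if all retain a spike, call that period unresolved.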